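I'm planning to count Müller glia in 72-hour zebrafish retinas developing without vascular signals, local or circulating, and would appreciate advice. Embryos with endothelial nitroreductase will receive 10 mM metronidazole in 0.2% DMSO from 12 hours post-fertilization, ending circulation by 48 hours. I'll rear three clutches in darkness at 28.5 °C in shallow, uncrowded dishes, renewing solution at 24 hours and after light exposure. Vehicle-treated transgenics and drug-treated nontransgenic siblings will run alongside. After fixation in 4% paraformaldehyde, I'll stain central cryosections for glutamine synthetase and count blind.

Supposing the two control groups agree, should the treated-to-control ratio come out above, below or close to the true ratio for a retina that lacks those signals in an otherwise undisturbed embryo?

Your embryos will have no blood flow from 48 to 72 hours, just when Müller glia are differentiating and turning on glutamine synthetase. If that left the retina short of oxygen, differentiation could lag and push the ratio below the true value.

For that to happen, though, the retina would have to depend on blood for oxygen at this age. A zebrafish embryo is only a few hundred micrometres thick, its eyes sit at the surface, and diffusion through the skin covers its resting needs for roughly the first week or more. Shallow, uncrowded dishes at 28.5 °C keep that supply adequate, so oxygen shortage is unlikely to shift your counts appreciably by 72 hours. Stopping flow does cut off blood-borne signals, but that is part of the condition you want to measure.

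Your controls cover the other parts of the treatment. Agreement between vehicle-treated transgenics and drug-treated nontransgenic siblings argues against either metronidazole or the transgene changing the count alone, and all groups share the darkness, DMSO and staining.

I would therefore expect the ratio to come out close to the true one. Calculate it within each clutch from your blind counts of central sections, then summarize across the three. If it falls clearly below one, you can reasonably conclude that vascular signals are needed for the normal number of glutamine synthetase-positive Müller glia at 72 hours.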